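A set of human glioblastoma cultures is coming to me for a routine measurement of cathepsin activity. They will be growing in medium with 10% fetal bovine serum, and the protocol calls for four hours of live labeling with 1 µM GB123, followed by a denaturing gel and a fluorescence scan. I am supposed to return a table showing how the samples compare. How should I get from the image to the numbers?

The natural first move is to box each lane and record its total, trusting SDS to have removed any probe that didn't react. Here that would give me inflated numbers. With these cells in serum, GB123 leaves a strong band around 66 kDa, seemingly serum albumin. GB125 leaves it too, despite having no warhead to react with.

So I will label duplicate cultures with GB125 in exactly the same way and load them beside the GB123 samples. Whatever is strong in both stays out of my table. I expect my inactive control to show that band, so I needn't remake it for that reason alone.

I will also pretreat one culture with a cathepsin inhibitor before labeling. The bands it removes, well below 66 kDa, show me where to put separate boxes for cathepsins B and L.

If only L mattered, I could switch to quenched GB119, which leaves only a faint upper band but sees little or no B. I want both, so my table gets two columns of GB123 band intensities.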